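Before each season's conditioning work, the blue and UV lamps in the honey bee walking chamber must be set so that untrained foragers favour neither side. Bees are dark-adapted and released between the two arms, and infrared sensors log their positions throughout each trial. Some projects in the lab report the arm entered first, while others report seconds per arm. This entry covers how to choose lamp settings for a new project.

1. Write down your readout and trial length first. Settings do not transfer, because equalising time tends to dim the light bees stay in longer. Expect only about a third to enter time-matched UV first, although this may vary with the apparatus.
2. Show each lamp alone and record the fraction of entrants that leave. A difference warns that the readouts will disagree.
3. Test several intensity ratios and fit your readout against log ratio. Choose 0.5 for the fraction entering UV first, or 0 for (tUV − tblue)/(tUV + tblue), where t is time per arm. Balancing one does not balance the other.
4. Repeat with new bees, requiring the confidence interval to fit a preset margin. A nonsignificant preference does not demonstrate balance.
5. Inspect first entries and second-by-second occupancy separately. Totals can hide an early blue lead that UV later cancels.
6. If the readouts conflict, change colours or use measured control behaviour as your baseline. Retuning will probably just move the bias.
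7. Give controls the same light exposure as trained bees, because exposure alone can reduce preference.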